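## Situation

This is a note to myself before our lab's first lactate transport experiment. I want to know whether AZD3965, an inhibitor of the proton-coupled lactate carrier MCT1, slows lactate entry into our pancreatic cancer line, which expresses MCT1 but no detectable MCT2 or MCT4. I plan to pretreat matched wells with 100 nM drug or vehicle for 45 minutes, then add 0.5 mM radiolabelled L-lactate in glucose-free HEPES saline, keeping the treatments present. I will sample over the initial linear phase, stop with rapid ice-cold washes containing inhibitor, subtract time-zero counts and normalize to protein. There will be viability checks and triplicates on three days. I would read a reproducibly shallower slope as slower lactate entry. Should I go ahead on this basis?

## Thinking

What could make that slope shallower without lactate entering more slowly? Start with the 45 minutes of pretreatment. The drug is known to act at low nanomolar concentrations, so 100 nM should occupy most of the MCT1, and keeping it present prevents recovery. Meanwhile, any cells still running glycolysis will retain lactate, since there is no detectable MCT2 or MCT4 to export it. The treated cells may therefore start with more internal lactate and a somewhat lower pH.

That deserves a closer look when the label arrives. Unlabelled lactate inside doesn't hide incoming counts, because you count total radioactivity. It can speed exchange through unblocked carriers, but that would shrink the drug effect rather than fake one. Acidification might alter influx, but any reduction would still be slower entry caused by the drug, which is all you're claiming. Lactate escaping into the assay saline could dilute the tracer, yet the cell volume is tiny beside a bath at 0.5 mM, and without glucose little more is being made.

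Once inside, the label can leave again or be metabolized, and over long incubations the counts would reflect retention and pool size. You are measuring the initial linear phase, though, when return flux and loss as carbon dioxide should be small. Some lactic acid also diffuses in without a carrier, which mainly sets a floor under the inhibition.

Then comes the wash. Vehicle cells could lose label through their open carriers, but rapid, ice-cold washes with inhibitor cover that, and any remaining loss would again narrow the difference. Surface-bound label and residual medium come out with the time-zero subtraction. Fewer or dying cells would give fewer counts, but protein normalization and viability checks address both, and three separate days guard against one odd plating.

I can't find a credible route to a false positive here, and I'm quite confident in the design. Go ahead as written, and read a reproducibly shallower slope as AZD3965 slowing lactate entry.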